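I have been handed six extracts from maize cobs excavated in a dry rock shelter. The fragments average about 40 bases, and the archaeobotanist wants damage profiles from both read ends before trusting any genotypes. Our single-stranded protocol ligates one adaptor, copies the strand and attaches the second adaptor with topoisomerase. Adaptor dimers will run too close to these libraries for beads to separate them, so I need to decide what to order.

Normally I would use a uracil adaptor and digest dimers with uracil-DNA glycosylase (UDG) and APE 1. But UDG also attacks the maize's deaminated cytosines. Even after copying, digestion can erase the 3′ C-to-T rise while 5′ damage, yield and mapping look normal.

I will order an HPLC-purified, 5′-phosphorylated first adaptor with a dSpacer, a stable abasic analogue, replacing that uracil, omit both enzymes and use uracil-tolerant polymerases. Dimer suppression is weaker at very low input, so I will run dilutions and a blank, then check both ends for C-to-T.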